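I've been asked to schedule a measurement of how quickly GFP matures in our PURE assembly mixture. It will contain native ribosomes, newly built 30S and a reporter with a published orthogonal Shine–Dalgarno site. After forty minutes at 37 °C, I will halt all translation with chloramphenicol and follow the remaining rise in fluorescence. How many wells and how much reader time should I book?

Continued synthesis would distort the curve, but the chloramphenicol deals with that.

I do have two populations potentially making one product, which causes trouble whenever output is assigned to just one. In an assembly assay, native reading of this reporter would overstate the new subunits. Labs see anything from no leak to about 10% of normal expression, so for that purpose I'd test ours first, and perhaps complement the standard site and its 16S partner.

But I'm timing what happens to finished GFP. It is the same protein whichever ribosome made it, so leak could change the curve's height without changing its rate constant. I'll keep the reporter, book three wells and a blank for three hours, and fit the rise.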